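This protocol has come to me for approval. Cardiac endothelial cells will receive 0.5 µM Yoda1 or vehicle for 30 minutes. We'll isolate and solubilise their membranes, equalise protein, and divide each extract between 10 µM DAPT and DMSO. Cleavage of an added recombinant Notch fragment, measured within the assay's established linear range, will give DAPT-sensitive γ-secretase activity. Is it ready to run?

Substrate exhaustion isn't a concern within the linear range. Defining an activity by what a blocker removes needs more thought, because any side action that changes the signal gets counted too. Fucoidan, for instance, blocks macrophage scavenger receptors but can also boost particle uptake by an unknown route, potentially masking the blockade.

And this drug pair has a known catch. In living endothelial cells, DAPT can weaken Yoda1-evoked calcium entry by about 30%, so modest downstream losses need a calcium check and confirmation with the ADAM10 inhibitor GI254023X.

For that to happen, DAPT must be present while calcium is entering cells. Ours arrives after the cells have been broken up, and both halves of each extract will have had exactly the same stimulus. I'll approve the protocol as written, subtract each DAPT reading from its DMSO partner, and compare those differences between Yoda1 and vehicle.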